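A hasty reader would label a soil bacterium a poor producer of iron-binding compounds because it makes almost none on succinate. On glucose, that strain may make plenty. Strains prefer different foods, so a ranking in one medium partly measures how well the medium suits each.

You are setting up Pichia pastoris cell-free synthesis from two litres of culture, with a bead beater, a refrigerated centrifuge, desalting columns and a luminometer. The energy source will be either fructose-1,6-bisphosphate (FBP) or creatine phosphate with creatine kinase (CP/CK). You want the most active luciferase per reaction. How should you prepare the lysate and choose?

Unlike candidates will again be judged against a common background, which favours whichever is better suited to it.

| Bacterial screen | Cell-free comparison |
|---|---|
| Strains | Energy sources |
| Succinate medium | Desalted lysate |
| Strain productive on succinate | Self-contained CP/CK |
| Strain wrongly discarded | Glycolysis-dependent FBP |
| Retest on glucose | Retest in crude lysate |

Desalting probably strips out small molecules needed for glycolysis. Without it, the order can reverse in Pichia, with FBP giving around double the CP/CK yield, although evidence for that figure is slim. Simply supplying NAD and phosphate does not appear to repair filtered lysate, and NAD can lower yield in crude lysate.

Resuspend cells at 1 mL of lysis buffer per gram and bead-beat cold. Clarify at 1,500 g for five minutes, then 8,000 g for ten. Desalt only a portion, and test both sources in both portions at 20 mM with 35% lysate. Tune each separately, and adopt crude lysate with FBP if it matches or beats your best CP/CK reaction.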